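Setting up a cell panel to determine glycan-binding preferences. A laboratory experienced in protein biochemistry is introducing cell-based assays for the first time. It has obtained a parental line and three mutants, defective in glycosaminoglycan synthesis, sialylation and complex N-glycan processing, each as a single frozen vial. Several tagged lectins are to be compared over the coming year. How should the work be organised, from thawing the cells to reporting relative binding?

Bank the cells first, since each vial is your only copy.

1. Thaw the parent first for practice, and handle lines separately.
2. Test for mycoplasma, freeze about five master and twenty working vials each, and check recovery. Use within ten passages.
3. Confirm the glycosaminoglycan, sialylation and N-glycan defects with 10E4 antibody, MAL-I and PHA-L respectively, inspecting flow histograms at banking and each assay. Even low-passage glycosaminoglycan mutants can contain 10E4-positive cells that take over and mask glycosaminoglycan dependence, so subclone and rebank if mixed.
4. Detach with EDTA and titrate each lectin on 200,000 cells for 45 minutes on ice, restoring calcium where needed.
5. Compare subsaturating concentrations by flow cytometry, gating live singlets and including detection-only and competing-sugar controls.
6. Report background-subtracted median fluorescence relative to the same-day parent across three independent experiments.

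The N-glycan mutant also loses some sialic acid, so interpret it alongside the sialylation mutant.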